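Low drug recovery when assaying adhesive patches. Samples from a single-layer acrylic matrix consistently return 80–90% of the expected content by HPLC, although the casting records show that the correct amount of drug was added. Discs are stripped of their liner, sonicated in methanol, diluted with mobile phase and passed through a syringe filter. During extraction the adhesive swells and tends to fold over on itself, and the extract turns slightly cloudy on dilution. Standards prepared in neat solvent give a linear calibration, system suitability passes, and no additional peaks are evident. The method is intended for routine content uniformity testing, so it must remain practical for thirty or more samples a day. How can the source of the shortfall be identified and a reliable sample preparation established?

Incomplete extraction is the likeliest cause, because methanol swells the adhesive without dissolving it and folding traps drug inside. Next come drug loss into polymer precipitating on dilution, and filter adsorption. The film could also be genuinely low.

These checks separate them:

- Re-extract spent discs in tetrahydrofuran (THF), and rinse the liners separately. Any drug found was missed by the preparation.
- Spike placebo extract before and after dilution. Loss only from the earlier spike indicates trapping during precipitation.
- Compare centrifuged and filtered portions. If filtration loses drug, change membrane or discard more initial filtrate.

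For routine use, dissolve each disc in about 5 mL of THF with 30 to 60 minutes of shaking. Make up to 25 mL with methanol, then slowly dilute an aliquot with mobile phase while mixing. Centrifuge and filter through PTFE, discarding the first 1 to 2 mL. Prepare standards in the same final solvent. Thirty samples can be shaken together.

If the adhesive is crosslinked and will not dissolve, stick each disc to stainless steel mesh to keep it flat and extract until recovery plateaus.

Validate with individually cast films containing known drug amounts, aiming for 98 to 102%, since spiking alone cannot prove extraction. If these pass but patches remain low, check coat weight, adhesive solids content and drug loss during drying.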